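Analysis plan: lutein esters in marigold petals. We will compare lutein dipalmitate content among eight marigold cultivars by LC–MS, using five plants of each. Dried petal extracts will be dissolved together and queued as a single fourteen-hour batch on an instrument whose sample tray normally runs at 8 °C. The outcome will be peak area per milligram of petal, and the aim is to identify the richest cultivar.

Tray temperature will be settled before any cultivar is measured. Cooling is customary for carotenoids, but in goji extracts zeaxanthin dipalmitate loses roughly a tenth of its signal hourly at 10 °C while holding steady at 20 °C. That effect is not established for marigold esters. If it applies, cultivars injected late would look falsely poor, so we will check as follows.

1. Prepare one petal extract at the highest concentration within the detector's linear range.
2. Divide it between sealed amber vials, keeping some at 8 °C and the others at 20 °C for fourteen hours.
3. Inject from the two groups alternately, several times each, without rewarming or mixing the cold vials, so that they represent samples waiting in the queue.
4. Compare the difference in lutein dipalmitate area between groups with the scatter among repeat injections.

If the cold vials read lower by more than that scatter, chilling costs signal, and the cultivars will be run at 20 °C. Otherwise, the batch will proceed at 8 °C.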